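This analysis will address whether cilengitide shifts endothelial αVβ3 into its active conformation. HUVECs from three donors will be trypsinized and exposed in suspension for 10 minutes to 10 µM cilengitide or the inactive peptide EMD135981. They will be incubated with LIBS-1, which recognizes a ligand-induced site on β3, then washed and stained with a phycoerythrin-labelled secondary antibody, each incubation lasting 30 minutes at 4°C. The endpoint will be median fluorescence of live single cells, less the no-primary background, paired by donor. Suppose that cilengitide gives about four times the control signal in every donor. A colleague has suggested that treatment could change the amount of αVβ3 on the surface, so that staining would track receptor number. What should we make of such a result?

LIBS-1 staining depends on both the number of β3 integrins at the surface and the fraction exposing the epitope. For receptor number alone to explain the result, cilengitide would have to roughly quadruple surface αVβ3 within ten minutes. That is far too soon for appreciable synthesis and export of new integrin. Recycling can operate on this timescale, but HUVECs already display abundant αVβ3, and a fourfold rise would require an internal reserve about three times the surface pool to be delivered almost at once. Trafficking could plausibly make a modest difference, but not one of that size, and any ligand-driven internalization would lower the signal. Staining at 4°C largely stops further traffic.

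Both arms come from the same trypsinized cells, so they start with the same receptor number and any protease damage. EMD135981 controls for exposure to a similar peptide, live-cell gating excludes nonspecific staining of dead cells, and pairing removes baseline differences between donors.

A conformational change readily accounts for both the speed and the magnitude. Cilengitide occupies the RGD-binding pocket, favouring an extended, open integrin and exposing an epitope that is largely hidden at rest. In HUVECs, the β3 being detected is essentially all in αVβ3.

We will report each donor's ratio of background-subtracted median fluorescence, cilengitide over control, together with the geometric mean and range. The ratio describes relative epitope exposure, so it will not be converted into a percentage of receptors activated. Here, “active” describes the integrin's shape, since the drug itself occupies the ligand-binding site.

A roughly fourfold increase in all three donors will be read as evidence that cilengitide shifts surface αVβ3 into its ligand-bound, active conformation. A change in receptor number is not a credible explanation for it.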